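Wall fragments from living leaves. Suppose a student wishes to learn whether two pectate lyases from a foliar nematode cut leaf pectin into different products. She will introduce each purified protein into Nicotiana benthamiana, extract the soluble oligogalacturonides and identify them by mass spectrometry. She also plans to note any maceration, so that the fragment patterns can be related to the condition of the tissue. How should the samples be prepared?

The liquid carrying an enzyme is part of the treatment. Although PBS is a customary protein vehicle, certain nematode pectate lyases damage leaves much less in it. One with an acidic optimum barely marks the leaf in PBS but macerates it within hours at pH 3.8, most likely because that pH suits its catalysis. A student using only PBS might therefore attribute a scarcity of fragments to the protein itself.

Preparation has three stages. Each enzyme is first tested on polygalacturonic acid, with 0.1 mM calcium chloride, in buffers from pH 3.8 to 10. The greatest blank-corrected absorbance at 235 nm identifies its optimum. The protein is next dialyzed into a phosphate-free buffer close to that pH, typically acetate, Tris or glycine. Finally, it is infiltrated at 0.3 to 0.5 mg/mL beside an area receiving only that buffer, and both areas are extracted.

Each spectrum is compared with its own control and described as the product of that enzyme in that buffer. If her proteins peak at opposite ends of the range, the student should prepare two buffers and two controls.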